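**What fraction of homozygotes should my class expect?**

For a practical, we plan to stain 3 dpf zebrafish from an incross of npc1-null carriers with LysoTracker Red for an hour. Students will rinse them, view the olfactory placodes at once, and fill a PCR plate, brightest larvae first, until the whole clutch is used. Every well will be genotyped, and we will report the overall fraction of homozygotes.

**Best answer**

Your students will be ranking freshly labelled animals, which is unreliable when the groups differ mainly in how long they keep the label. At this age, npc1 mutants start only slightly brighter than their siblings. They stand out after about two hours in dye-free water, probably because their enlarged lysosomes hold on to the dye. Anyone who keeps just the brightest before then risks keeping siblings.

To distort a count, however, the ranking has to decide who gets counted. Yours decides only which well a larva occupies, since the whole clutch is genotyped. Mutants may well be scattered across the plate, but their total will be the same in any order.

Expect about one quarter, give or take sampling error, and run the practical as planned.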